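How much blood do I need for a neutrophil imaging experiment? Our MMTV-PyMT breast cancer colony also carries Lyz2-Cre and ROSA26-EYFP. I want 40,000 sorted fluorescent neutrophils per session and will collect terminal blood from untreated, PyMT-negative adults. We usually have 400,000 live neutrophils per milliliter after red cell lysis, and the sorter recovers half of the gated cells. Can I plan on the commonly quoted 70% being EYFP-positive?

A cell turns fluorescent after Cre, expressed from Lyz2, removes the reporter's stop cassette and enough EYFP accumulates to be detected. The share of cells that score positive depends on their location as well as their type.

That becomes a planning problem when you harvest tumors. Within a mammary tumor, labeling may reach only about one neutrophil in five, and one in two monocytes, macrophages or CD11b+ dendritic cells, even in Cre homozygotes. The lungs can meanwhile have better-labeled neutrophils and almost fully labeled alveolar macrophages. Not every lab sees this, so tumor work calls for a pilot that measures EYFP within surface-marker gates.

Your donors lack PyMT and have had no treatment, so you are collecting healthy blood. That is exactly where the quoted 60–80% belongs, and 70% is a sensible choice.

Multiply live cells by labeled fraction and recovery: 400,000 × 0.7 × 0.5 gives 140,000 sorted cells per milliliter. You therefore need about 0.3 mL per session, which one adult's terminal bleed should cover. Go ahead as planned.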